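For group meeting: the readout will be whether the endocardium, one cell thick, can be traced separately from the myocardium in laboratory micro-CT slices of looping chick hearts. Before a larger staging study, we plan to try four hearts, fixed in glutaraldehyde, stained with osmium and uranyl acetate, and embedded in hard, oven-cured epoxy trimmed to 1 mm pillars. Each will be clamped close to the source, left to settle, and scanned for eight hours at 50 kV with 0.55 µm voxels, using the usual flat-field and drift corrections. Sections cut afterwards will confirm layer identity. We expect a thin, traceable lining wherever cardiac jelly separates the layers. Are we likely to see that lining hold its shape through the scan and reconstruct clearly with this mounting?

A micro-CT slice maps X-ray attenuation, blurred by the optics and by any movement during the scan. The lining will therefore be traceable if it attenuates more than its surroundings, lies far enough from the myocardium, and stays still to within about a micrometre.

Osmium and uranium load membranes, cytoplasm and nuclei, whereas cardiac jelly contains little material to stain and becomes mostly resin. Contrast should favour the cells, and an embryonic heart wall presents little barrier to stain penetration. A 1 mm pillar consisting largely of epoxy should also transmit adequately at 50 kV.

Voxels of 0.55 µm imply a true resolution of perhaps 1 to 2 µm. Endocardial cells are several micrometres thick at their nuclei but may thin to below one elsewhere. Those stretches will look fainter, yet a stained sheet can be detected without its thickness being resolved, provided its neighbours are distant. Jelly spanning ten or more micrometres meets that condition. An edge fringe could imitate a lining, but it would hug the myocardial boundary, and the later sections will distinguish the two.

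Movement remains. Drift correction handles displacement of the whole specimen but cannot undo deformation, so the issue is whether the pillar changes shape. Cured epoxy supports the lining on both sides and leaves no water to evaporate or gel to sag. Expansion of roughly 60 parts per million per degree amounts to 0.06 µm across the pillar, so even several degrees of warming near the source gives less than one voxel of distortion. Slow movement of the clamp is essentially rigid and is addressed by settling and drift correction. Radiation can warp or bubble resin at synchrotron intensities, but a laboratory tube delivers a dose rate orders of magnitude lower, making appreciable distortion of hard epoxy unlikely in eight hours.

The lining can thus be expected to hold its shape and reconstruct as a traceable layer wherever jelly separates it from the myocardium, though faintly at its thinnest. The four-heart trial should proceed with this mounting.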